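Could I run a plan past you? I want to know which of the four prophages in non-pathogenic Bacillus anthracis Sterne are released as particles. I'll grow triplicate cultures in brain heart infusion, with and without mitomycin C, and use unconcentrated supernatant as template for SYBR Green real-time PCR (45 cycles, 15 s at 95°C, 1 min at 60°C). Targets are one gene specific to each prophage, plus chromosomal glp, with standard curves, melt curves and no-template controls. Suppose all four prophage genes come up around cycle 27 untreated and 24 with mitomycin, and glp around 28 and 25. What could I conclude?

Let's follow what actually reaches the PCR tube. Supernatant contains any phage particles, but also DNA from lysed cells and perhaps a few unpelleted cells. Heating to 95°C opens capsids and makes all these sources available together. Since every chromosome carries all four prophages, chromosomal debris alone will light up all four targets.

Now we ask what else mitomycin does. Besides inducing prophages, it damages DNA and kills cells, and lysis by even one phage would spill chromosomes carrying the others. We can size this background using glp. It rises by three cycles, roughly eightfold, and every prophage rises by exactly the same amount. The prophage-to-chromosome ratio has therefore not changed.

Could the one-cycle lead over glp represent particles? That is only about twofold, which assay differences or position relative to the replication origin could readily produce. The standard curves can correct the former, but an identical small excess for all four is weak evidence of packaging. Clean melt curves and no-template controls won't help, because the contaminating DNA contains the genuine targets.

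We can conclude that mitomycin increases DNA in the supernatant about eightfold, most likely through lysis, but we cannot say which prophages, if any, form particles. We should filter the supernatant, digest it with DNase, and inactivate the enzyme before opening capsids, using a naked DNA spike to verify digestion. A prophage target that survives well above residual glp would then support particle release. Low-level release could easily be hidden beneath the present background.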